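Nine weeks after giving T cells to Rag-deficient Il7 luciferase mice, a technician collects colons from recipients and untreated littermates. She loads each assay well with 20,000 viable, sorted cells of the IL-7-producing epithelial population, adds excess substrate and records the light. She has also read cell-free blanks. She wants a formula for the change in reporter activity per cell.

Dividing these readings by epithelial abundance would correct for cell number twice. That adjustment belongs to whole colons, where epithelial loss can lower light while Il7/β-actin cancels the loss and rises, apparently because T cells consume IL-7 and ease feedback. Laboratories differ on that pattern, so check it by histology and qPCR when imaging organs.

Here, blank-subtracted light is L = kNa, with constant k, cell number N and activity per cell a. Every well has the same N, so a(recipient)/a(control) = L(recipient)/L(control). She should report the ordinary light ratio, using mice as replicates.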